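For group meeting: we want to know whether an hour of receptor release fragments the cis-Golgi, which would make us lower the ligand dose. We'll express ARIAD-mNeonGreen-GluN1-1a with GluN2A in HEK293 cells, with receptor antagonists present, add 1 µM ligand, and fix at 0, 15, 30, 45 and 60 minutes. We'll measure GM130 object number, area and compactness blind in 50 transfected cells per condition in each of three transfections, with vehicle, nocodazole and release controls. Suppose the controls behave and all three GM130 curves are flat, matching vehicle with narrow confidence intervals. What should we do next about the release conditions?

What a flat curve means depends on what it measures. If we were scoring receptor overlap with GM130 to judge ER exit, it would be ambiguous, because cargo that crosses the Golgi quickly or in small amounts could reach the surface without building up there. Evidence on such buildup for GluN1/GluN2A is mixed, so we would check that readout against surface staining before relying on it.

Here, though, we are measuring the shape of the GM130 compartment itself. Fragmentation would change object number, area or compactness whether or not receptor accumulated inside. The release controls show that the ligand worked, and nocodazole shows that our imaging detects dispersal in these cells. Narrow intervals across three blinded transfections leave little room for a meaningful difference from vehicle, and the Golgi is unlikely to scatter and fully reassemble between fixations fifteen minutes apart.

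On that outcome, release causes no detectable cis-Golgi fragmentation within the hour, and we have no reason to lower the dose. We keep 1 µM ligand for sixty minutes and proceed.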